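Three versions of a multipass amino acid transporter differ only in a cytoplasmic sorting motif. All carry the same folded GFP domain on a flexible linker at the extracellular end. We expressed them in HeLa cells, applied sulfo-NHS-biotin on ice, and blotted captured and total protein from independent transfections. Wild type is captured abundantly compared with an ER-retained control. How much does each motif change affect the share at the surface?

Captured signal C is the product of total protein L, surface share s and capture efficiency k. Therefore C/L = s × k, and comparing constructs requires a useful, common value of k.

Trouble arises when a protein offers almost no reactive extracellular amines, as is suspected for mouse TMC1, or when mutations alter the few it has. Surface protein can then go undetected, and imaging against a membrane marker becomes necessary. These transporters all display GFP outside the cell, which supplies many exposed lysines far from the altered motif. The wild type's abundant capture confirms that labeling works.

Thus k cancels, and the ordinary calculation holds:

s(variant)/s(wild type) = (C/L for the variant) ÷ (C/L for wild type).

Use unsaturated, background-subtracted bands, correct for the proportions loaded, and verify that cytosolic protein stayed out of the captured material. Compute the ratio within each transfection, then report its mean and spread. A reproducibly lower value means that a smaller share is at the surface, and the existing blots are enough to answer the question.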